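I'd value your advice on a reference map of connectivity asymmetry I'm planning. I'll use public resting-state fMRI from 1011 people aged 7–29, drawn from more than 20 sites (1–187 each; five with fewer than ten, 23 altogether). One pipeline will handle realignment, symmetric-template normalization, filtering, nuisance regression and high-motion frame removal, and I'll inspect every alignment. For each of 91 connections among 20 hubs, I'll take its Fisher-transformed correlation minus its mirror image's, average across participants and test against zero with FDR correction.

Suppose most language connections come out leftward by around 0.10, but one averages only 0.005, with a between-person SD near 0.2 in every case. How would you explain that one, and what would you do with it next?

With an SD of 0.2 and 1011 people, the standard error is about 0.006. The exceptional connection therefore has a rough 95% interval of −0.007 to 0.017, far below 0.10.

Could the tiny sites have hidden a typical asymmetry? Their 23 participants carry about 2% of the weight, so they would need to average around 4 Fisher units rightward, which is not credible. Within-person subtraction also cancels much of any scanner effect.

Could processing have erased it? Realignment and normalization blur neighbouring signals, which could make hubs near the midline resemble their mirrors. However, that would also shrink the SD, which matches the others. Filtering and frame removal discard data equally from both sides, while nuisance regression can remove some shared neural signal. None is likely to cancel one asymmetry while sparing related connections.

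The likeliest explanation is that this connection really is nearly symmetric on average, since language connections need not all be lateralized. It may still be strong bilaterally, or asymmetric in individuals. Keep it in the map with its estimate and interval, labelled as showing no detectable mean asymmetry, and retain the small sites. It needs no special reprocessing.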